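Dear colleague,

Whatever cleans a sample can also strip out part of what you came to measure. When immunologists purify influenza proteins with antibody fragments attached, some binding sites can look empty in the electron microscope. The weaker fragments possibly let go on the way, so a real response goes unrecorded.

Botanists who fix rice leaves and render them transparent can likewise lose fluorescence, possibly because the fixative penetrates badly. Even proteins of similar colour survive differently, so resemblance is no guide to what will last. That brings me to your plan.

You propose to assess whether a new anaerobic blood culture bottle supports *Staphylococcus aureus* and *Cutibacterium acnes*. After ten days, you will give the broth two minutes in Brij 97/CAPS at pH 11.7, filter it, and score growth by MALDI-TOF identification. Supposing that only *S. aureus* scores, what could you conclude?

Your score requires both growth and survival through processing, and a blank can't tell you which failed. The buffer and filter are your purification, and your two Gram-positive species are the similarly coloured proteins. You might reject a perfectly good bottle.

This treatment can abolish identification of *C. acnes* despite its sturdy wall, and often that of *Neisseria meningitidis*. Reportedly the cells lyse and are lost during filtration. Score growth instead by plating untreated broth anaerobically, comparing counts with the inoculum. Since other groups get mixed results, also test each species in your established bottles, with blood, comparing direct spectra against colony identification. Include *Escherichia coli* as a positive control, and use the direct score only for species that pass.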